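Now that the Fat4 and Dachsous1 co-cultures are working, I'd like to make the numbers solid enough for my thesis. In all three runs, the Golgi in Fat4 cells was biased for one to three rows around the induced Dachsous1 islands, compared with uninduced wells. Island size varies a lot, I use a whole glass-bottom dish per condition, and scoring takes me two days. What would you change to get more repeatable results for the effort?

Standardise the islands first, because their size affects both boundary curvature and how much contact each Fat4 cell has with Dachsous1. The simplest route is a removable two-well silicone insert, with one cell type on each side. Lift it after attachment, let the gap close, and then induce, giving you a long, straight boundary. Migration also orients the Golgi, so wait about a day after closure and treat uninduced controls identically. If you need islands, seed aggregates made from a fixed cell number, starting around 100 to 300 cells. Micropatterning is mainly worthwhile if island size is itself your question.

Aggregates also let you move to eight-well glass-bottom chambers, with two or three wells per condition, whereas inserts need larger wells. Keep coating, density and induction time fixed, and run the new format once beside your current dishes. Include parental cells in place of Dachsous1 cells, with inducer, to control for both the drug and the boundary.

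Automated scoring will save the most time. Segment nuclei and Golgi in CellProfiler, identify the Dachsous1 territory from its marker, and measure the angle between each nucleus-to-Golgi vector and the direction to the nearest boundary. Average the cosine by row, out to row five or six: zero means no net bias, and positive values mean the Golgi faces the source. Validate this against 100 to 200 cells you have already scored, then freeze the settings. Running it on your existing images will also show whether island size matters before you change the cultures.

For the thesis, treat each independent run as one replicate, and plot paired induced and uninduced means. Choose one primary comparison in advance, such as mean cosine across rows one to three. Four or five runs with roughly 100 cells per row per condition is a reasonable starting plan, which you can refine from your current run-to-run variation. Keep the first three runs as a separate supporting dataset.

If you want to claim that the signal travels beyond row one, also pair the Dachsous1 cells with matched cells lacking Fat4, in both induced and uninduced wells, since a weak distant bias might arise without binding. Count only rows where induction shifts the Fat4 cells more than it shifts these controls.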